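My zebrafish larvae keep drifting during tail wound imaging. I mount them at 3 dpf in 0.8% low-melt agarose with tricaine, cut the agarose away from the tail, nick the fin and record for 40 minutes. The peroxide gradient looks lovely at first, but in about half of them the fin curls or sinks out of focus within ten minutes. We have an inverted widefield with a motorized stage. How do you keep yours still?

I'd support the fin, since cutting away the agarose leaves it free to sag as the wound contracts. Wound the anaesthetized larva first, then immediately embed it on its side in 1% low-melt agarose at about 30°C, with the tail flat against the coverslip. Once set, cover it with E3 containing 160 to 200 mg/L buffered tricaine.

If you need the first few minutes, keep your current order but expose only the last 200 µm or so, with the fin lying close to the glass.

Some curling is unavoidable, so take five to seven planes 10 µm apart each minute if you have motorized focus, and ratio matching planes. If the trunk drifts too, let the dish and medium reach stage temperature before wounding. Twitching calls for fresh tricaine.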